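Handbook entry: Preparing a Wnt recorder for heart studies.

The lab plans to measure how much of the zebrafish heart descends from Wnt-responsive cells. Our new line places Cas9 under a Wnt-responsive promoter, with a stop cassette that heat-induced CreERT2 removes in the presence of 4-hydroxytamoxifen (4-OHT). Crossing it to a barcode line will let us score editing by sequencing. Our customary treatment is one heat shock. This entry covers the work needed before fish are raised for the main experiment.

A quick experiment could assign heart cells to a lineage that never received Wnt when their Cas9 had simply stayed locked. Although excision is permanent, a shock need not achieve it in every cell.

This shortfall is known in the zebrafish Notch recorder with a four-site barcode. There, a lone shock edits only around one in five mappable brain barcodes in marker-selected fish, and three widely spaced shocks offer little visible gain on a gel. An early shock followed by cycling edits around four in five. The benefit isn't established for our promoter or line, so test it as follows.

1. Divide one clutch into a customary-treatment group and a cycling group, with matched 4-OHT. This keeps parentage and drug from confusing the comparison.
2. Heat the cycling group at 37°C for 35 minutes at 8 hours post-fertilization, then hold it overnight in 10 µM 4-OHT at 28.5°C. Heat supplies the recombinase, and the drug lets it act.
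3. At 24 hours, transfer barcode carriers individually to PCR tubes containing 100 µl of 10 µM 4-OHT in embryo medium, so that a thermocycler can control their temperature.
4. Run 16 cycles of 25 minutes at 37°C and 45 minutes at 28.5°C, refreshing the drug after the fourth. Keep every cycle, because the known gain comes from the schedule as a whole.
5. At about two days, complete the treatment with four hours in dishes of 10 µM 4-OHT at 28.5°C.
6. Log losses in both groups from the beginning, since loss rates during cycling and in Cas9-expressing fish aren't established.
7. At three days, choose several carriers of both transgenes per group, whether or not the Cas9 marker is on. Choosing only fluorescent embryos would hide failed induction.
8. Sequence heart barcodes and compare edited fractions. Note deletion sizes too, as cycling in the Notch system favours large deletions that blur clones but suit a yes-or-no score.

If cycling gives broader editing in the heart, use it for the main experiment.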